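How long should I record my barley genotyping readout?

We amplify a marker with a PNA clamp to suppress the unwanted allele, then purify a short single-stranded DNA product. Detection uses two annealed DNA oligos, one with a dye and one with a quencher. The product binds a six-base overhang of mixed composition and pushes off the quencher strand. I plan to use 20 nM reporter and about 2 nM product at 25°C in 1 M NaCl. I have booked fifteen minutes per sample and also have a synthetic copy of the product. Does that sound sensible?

Yes, ordinary DNA displacement estimates suit this assay.

PNA changes the timing when it carries the toehold and holds the DNA strand being displaced. In that arrangement, at 37°C in 300 mM NaCl, the rate keeps rising through ten toehold bases and only approaches 10⁵ M⁻¹s⁻¹, probably in part because the input must break strong PNA–DNA pairs. Your PNA does its job during amplification. The duplex being invaded contains only DNA, so you can proceed as usual.

1. Keep the six-base toehold. All-DNA displacement typically levels off around that length, near 10⁶ M⁻¹s⁻¹. Check that neither the overhang nor the product folds into a stable hairpin.

2. Estimate the wait. With reporter concentration R in large excess, the time to 90% signal is t90 ≈ 2.3/(kR). At 20 nM, kR is about 0.02 s⁻¹, giving roughly two minutes. Even a threefold slower reaction fits within your booking.

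3. Record a reporter-only baseline. Then add the synthetic product to 2 nM, mix promptly, and read about every five seconds. Run a sample without input to check for drift.

4. Establish the endpoint independently. Heat and slowly cool a matching mixture, then read it at 25°C against a reporter-only sample treated the same way. Your timed trace should approach the same signal increase.

5. Fit the trace to F(t) = F₀ + A[1 − exp(−k_obs·t)], where F₀ is the starting signal and A is the total rise. Calculate k = k_obs/R.

6. Repeat with 40 nM reporter. The value of k_obs should double, while k stays about the same.

The exact rate depends on sequence, so set your routine reading window from that measurement. You will probably be able to shorten the booking.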